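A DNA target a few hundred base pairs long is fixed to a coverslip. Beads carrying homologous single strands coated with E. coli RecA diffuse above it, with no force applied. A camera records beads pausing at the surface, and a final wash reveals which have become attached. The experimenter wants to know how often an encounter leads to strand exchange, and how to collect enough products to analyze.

Give the anchored strand 35–40 unpaired nucleotides at each end, complementary to the invader. The reason follows from how products accumulate.

Suppose each field yields E encounters, meaning visits that outlast free diffusion (over 200 ms for 200 nm beads). A fraction p survives washing. This is the efficiency per encounter, which differs from the fraction of targets converted. Of the survivors, a fraction q moves like a full-duplex standard and counts as product. Collecting N products therefore takes

fields = N / (E × p × q).

Target design largely sets p. For an ordinary blunt PCR product at pH 7.5, it is nearly zero, so extra recording hardly helps. Tails raise it to roughly 0.1–0.2, probably by easing invasion. Start with p = 0.15 and q = 0.65 for 15-minute recordings, then substitute pilot values.

1. Amplify the 5′-anchored long strand, its fully complementary invader and the shorter outgoing strand in separate PCRs, using nested primers for the last.
2. Use a 5′-phosphorylated primer for each unwanted strand, and digest that strand with lambda exonuclease.
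3. Gel-purify the strands, anneal the long and outgoing ones, and gel-purify the hybrid, since bare anchor strands could catch beads without exchange.
4. Attach beads to the invader's 5′ end. Preform filaments with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5, then record, wash and score.
5. Run no-RecA, heterologous DNA and ADP controls, expecting a few percent at most.
6. Confirm displacement separately by counting release of beads attached to the outgoing strand.

If blunt ends are essential, use pH 6.5, where p is about 0.05, and triple the encounters. That may be necessary for studying initiation within intact duplex, because tails may permit RecA-assisted annealing. These estimates rest on limited evidence, so do not extend them to bulk reactions or to long or supercoiled DNA.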